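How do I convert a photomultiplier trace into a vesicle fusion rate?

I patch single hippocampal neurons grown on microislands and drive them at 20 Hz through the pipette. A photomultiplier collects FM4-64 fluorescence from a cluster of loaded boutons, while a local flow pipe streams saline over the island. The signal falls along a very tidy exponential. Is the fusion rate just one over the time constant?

That number would probably be too low, however tidy the curve. Your flow pipe sweeps away free dye, but FM4-64 still lodged in the membrane goes back in during endocytosis. If each fusion sheds only half its dye, you can still get an exponential, with about double the time constant.

Put about 1 mM of a β-cyclodextrin scavenger, Captisol or Advasep-7, in the wash and in the flow pipe itself, together with glutamate receptor blockers. It must reach the island throughout baseline and stimulation.

Reports on this are inconsistent, so validate it on your rig. Repeat with FM2-10, which unbinds roughly thirtyfold faster, again with scavenger and with suitable filters. Matching rates suggest that one fusion empties a vesicle. A quicker FM2-10 decay means clearance still needs work.

Once they match, subtract the signal remaining after a closing 100 seconds at 20 Hz and normalize to baseline. If −(dF/dt)/F is constant across 20-second windows, go ahead and use one over the time constant. It will mostly reflect reserve vesicle recruitment.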